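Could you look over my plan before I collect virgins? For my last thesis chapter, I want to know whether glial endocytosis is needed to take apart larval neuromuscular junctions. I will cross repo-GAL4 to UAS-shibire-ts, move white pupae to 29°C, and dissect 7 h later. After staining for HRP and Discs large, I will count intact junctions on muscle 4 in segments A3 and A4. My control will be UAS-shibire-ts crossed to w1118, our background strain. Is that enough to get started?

Add repo-GAL4 × w1118 now, and make its offspring the reference for your shibire animals. At your muscle, temperature and time, heterozygous repo-GAL4 by itself leaves at least half of the junctions standing. Your planned control looks nearly normal, so you could see a striking difference that mostly has nothing to do with shibire.

Here is how I would run it.

1. Start all three crosses together at 18°C, using the same w1118 stock for both controls.
2. Move white pupae from every cross to 29°C, dissect at 7 h, and stain them in parallel.
3. Have someone code the slides. Record the fraction of undismantled junctions in each pupa, with several pupae per genotype.
4. Look at the controls first. If both show similarly little arrest, carry on with this driver. If both show a lot, review your staging and scoring. If the driver control is clearly higher, you have the baseline problem, although that comparison cannot tell you its cause.
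5. Subtract mean driver-only arrest from mean arrest in the glial shibire animals. Only that remainder can be credited to shibire. Should the shibire group reach 100% from a high baseline, glia may still matter, but you cannot read off how much.
6. If there is little room above the baseline, sample several times through head eversion, noting both that event and gas bubble formation. Slow development is one untested explanation for the driver's behavior. If its excess arrest vanishes in stage-matched pupae, compare every genotype by stage, shibire included.
7. If the excess survives stage matching, try backcrossing or a different glial driver. Neither is a proven cure, so measure the baseline again afterward.

For the thesis figure, show all three genotypes and base your claim on the comparison with repo-GAL4/+.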